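A hasty reader would call a sensor that stays dark a ruined protein. Yet a split fluorescent sensor in positively charged fibres can respond to its peptide when stripped and refolded in high salt. In low salt, its vacant pocket probably fastens onto the fibre, shutting the peptide out.

Enzymes attached to lignin can also disappoint. Using fewer attachment groups seems gentler, but may leave far less activity, probably because bare lignin grips and inactivates the protein. Each failure invites blame on the protein when the likely culprit is its support.

**Worked case**

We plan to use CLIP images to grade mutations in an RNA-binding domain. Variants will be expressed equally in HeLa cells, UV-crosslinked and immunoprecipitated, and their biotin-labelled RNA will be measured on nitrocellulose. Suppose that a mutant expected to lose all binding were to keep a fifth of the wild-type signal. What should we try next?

A small remainder is being attributed to the protein, although it is measured on a material whose own contribution is unknown. Abundant weak contacts can make any such material a binder. The membrane takes the place of fibre or lignin, but here unwanted binding would add signal. We could infer a second RNA-binding site and waste months mutating it.

Nitrocellulose can hold non-crosslinked RNA, ordinarily giving about 8% of a crosslinked sample's signal and occasionally 20% or more. The mechanism is unresolved, so salt or coatings cannot be assumed to help. Because retention differs among products, prepare equal irradiated and unirradiated samples of both mutant and wild type, and divide each between two membranes. Compare the same region at an unsaturated exposure after subtracting local background. Mutant signal that persists without UV and falls on the other product would point to the membrane. Only the UV-dependent excess would support residual crosslinking.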